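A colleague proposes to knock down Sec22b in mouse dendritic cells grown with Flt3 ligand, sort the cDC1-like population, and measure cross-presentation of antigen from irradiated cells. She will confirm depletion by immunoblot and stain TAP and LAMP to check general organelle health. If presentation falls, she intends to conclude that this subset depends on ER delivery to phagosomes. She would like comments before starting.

A quick conclusion from this plan could credit ER delivery with a defect that arises elsewhere, while the organelle stains appear to endorse it. In mouse marrow dendritic cells grown with GM-CSF, TAP and LAMP are unaffected by the Sec22b hairpin TRCN0000115089, yet peripheral staining of storage endosomes for IRAP and syntaxin 6 is almost gone. Absence of IRAP is sufficient to bring phagosome maturation forward and compromise cross-presentation.

Her Flt3 ligand cultures are a different cell type, in which the marker loss has not been established. That is a reason to measure it, and the immunoblot of Sec22b cannot do so.

I recommend that she keep some sorted knockdown and non-targeting cells for imaging. She should pair Sec22b staining with each of the two markers, use the same non-saturating confocal settings for everything, and plot each marker against leftover Sec22b in individual cells.

Should both survive in thoroughly depleted cells, her intended reading is reasonable in this respect. Should they decline markedly, she needs separate evidence to specify the route. I would approve the plan with this imaging added.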